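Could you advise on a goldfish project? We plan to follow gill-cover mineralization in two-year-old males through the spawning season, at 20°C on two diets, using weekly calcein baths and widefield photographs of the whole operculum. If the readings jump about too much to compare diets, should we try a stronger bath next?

First consider that you're calling everything green bone. A label shared with an unexamined neighbour credits the target with that neighbour's behaviour. Immunologists meet this when T cells carry the reporter used to count innate lymphoid cells, and swell the count.

Breeding male goldfish grow tubercles on their gill covers, so skin might inflate your readings, and more dye wouldn't separate it from bone. On the zebrafish jaw, calcein stains the dead keratinized caps of such tubercles. Shedding removes that signal within a day, and staining returns after 7–14 days.

In goldfish this is only a suspicion. Match reflected-light and fluorescence images, and cryosection one stained operculum with its skin. If caps are labelled, exclude every position that bears a tubercle at any session, with a margin for glow.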